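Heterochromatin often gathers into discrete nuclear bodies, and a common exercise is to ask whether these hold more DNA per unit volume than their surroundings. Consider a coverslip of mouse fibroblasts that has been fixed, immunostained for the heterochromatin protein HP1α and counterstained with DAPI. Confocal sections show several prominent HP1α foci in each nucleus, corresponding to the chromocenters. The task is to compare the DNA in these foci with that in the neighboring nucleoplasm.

A counterstain can answer this question provided that it follows the DNA reasonably well. That condition appears to fail in the Pdd1p bodies of developing Tetrahymena macronuclei, which are faint with DAPI yet bright with an anti-DNA antibody. The present specimen, however, comes from a mouse. Its chromocenters take up DAPI strongly and show no such reversal, so the existing images are suitable.

Choose unsaturated sections through the middle of the foci. Draw their boundaries in the HP1α channel, and select nucleoplasm in the same plane, avoiding nucleoli. Measure background in a cell-free area. Then calculate the following from the DAPI channel:

Enrichment = (mean focus intensity − background) / (mean nucleoplasm intensity − background).

Average the values within each nucleus before comparing cells. A ratio above 1 supports the ordinary conclusion that chromocenters contain densely packed DNA. Describe the number as relative DAPI intensity, since the AT-rich satellite DNA of mouse chromocenters also favors dye binding. No additional DNA label is needed for this purpose.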